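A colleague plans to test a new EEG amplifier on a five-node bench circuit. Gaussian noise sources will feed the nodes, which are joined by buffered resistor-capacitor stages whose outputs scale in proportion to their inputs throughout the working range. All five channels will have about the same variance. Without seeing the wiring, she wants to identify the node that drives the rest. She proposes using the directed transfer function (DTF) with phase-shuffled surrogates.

The point to review is how one node acts on the next. DTF and partial directed coherence both draw many spurious links in a simulated five-channel network where a driver acts quadratically on two targets. Not every lab finds the same, so anyone facing possibly nonlinear coupling should check a matching simulation and, unless the coupling is band-limited, compare with partial mutual information on mixed embedding.

Here, the resistor-capacitor stages respond proportionally over the full range in use. The circuit is therefore linear by construction, and it carries Gaussian signals of comparable variance. These are the conditions under which DTF is a suitable way to find a driver, so the extra computation is unnecessary.

She should fit a multivariate autoregressive model to all five channels, calculate DTF, and test it against 100 phase-shuffled surrogates at p < 0.05. If the first node reaches the third through the second, an arrow from first to third is expected, because DTF includes indirect routes by design.

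The plan is approved as written. She should name as driver the node whose outflow reaches the others.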